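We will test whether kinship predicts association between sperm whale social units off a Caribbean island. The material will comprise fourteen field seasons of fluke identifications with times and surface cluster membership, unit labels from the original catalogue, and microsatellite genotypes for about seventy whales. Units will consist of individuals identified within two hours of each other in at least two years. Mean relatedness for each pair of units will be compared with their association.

The linking rule will give only a starting list. It never counts time apart and its links never expire, so converging units can qualify as one years before they become nearly inseparable. Original labels will therefore be preserved.

Within each unit and well-observed year, we will calculate half-weight indices, 2x/(a+b), where x counts days sharing a cluster and a and b count each whale's identification days. Eigenvector modularity above about 0.3 will suggest subdivision. This screen is workable, though not shown to improve the final list.

Using subsets from original labels or a different year, we will compare annual same-day identification rates within and between subsets, omitting mother–calf pairs. Any gap will be reported without assigning a cause, since true separation and partial photography of a spread-out unit both fit. Sparse years will be marked unknown.

Units without gaps will stand. Steadily merging units will retain both labels and a merger date, while other gaps will first be handled as labelled subsets. Lacking an established cutoff, we will test kinship both pooled and split. One closely related, merging pair can produce most of a weak trend, so we will also report the between-unit test without that pair.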